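Lysine hydrochloride is used to halt glutaraldehyde cross-linking promptly. A large excess seems safest, but the reaction's coloured product appears fastest at an intermediate dose, probably because salt arriving with the lysine slows it.

Lung organoids offer another example. Removing growth signals during drug-induced differentiation gives strong markers but, for unknown reasons, can make intact cells hard to recover. These systems share no known mechanism, only a point past which added force is counterproductive.

**Worked case**

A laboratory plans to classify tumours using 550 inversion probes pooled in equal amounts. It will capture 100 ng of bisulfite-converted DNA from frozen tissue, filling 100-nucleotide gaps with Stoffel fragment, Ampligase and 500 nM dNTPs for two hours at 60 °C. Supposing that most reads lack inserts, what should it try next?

Empty products suggest starvation and invite a larger dose. Yet nucleotide, like the lysine or the differentiation pressure, may already be past its best level, with correct circles losing out to faulty ones. Adding more could waste scarce tissue. Inserts can be rare at 500 nM, possibly through extension of misbound probes, though published experience is inconsistent.

The next attempt should use 5–50 nM, despite the polymerase's Km. It should also run for 16 hours at 50 °C, since brief or hotter fills capture less in this system. Include 500 nM under those same conditions to check the concentration effect. Rank the sequenced libraries by insert fraction and targets covered, and expect the classifier to have only about half its markers available.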